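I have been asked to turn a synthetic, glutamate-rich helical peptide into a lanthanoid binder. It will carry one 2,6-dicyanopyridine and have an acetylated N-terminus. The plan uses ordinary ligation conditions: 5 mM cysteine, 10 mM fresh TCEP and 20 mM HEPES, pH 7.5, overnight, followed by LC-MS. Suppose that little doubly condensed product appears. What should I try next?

Oxidised cysteine would be everyone's first guess, but excess fresh TCEP makes it unlikely.

Those ordinary conditions take no account of the partners' charges. Molecules that repel each other meet less often, particularly in a solution with few ions, so a normally quick coupling can crawl.

My glutamates might repel cysteine's carboxylate in this way. If so, I could end up redesigning a perfectly usable peptide. That is only a suspicion, because the salt effect is known from one protein and its mechanism is untested.

Still, protein-bound dicyanopyridine reacts much more slowly than related ligations suggest. Dilute cysteine leaves it unchanged overnight unless salt is present, and even then converts just one nitrile. Finishing within an hour requires salt and concentrated cysteine together.

I will try 0.5 M cysteine with 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C. A matching tube without NaCl should show whether salt matters for my peptide. I will sample both at 10, 30 and 60 minutes, looking for two successive gains of 104 Da.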